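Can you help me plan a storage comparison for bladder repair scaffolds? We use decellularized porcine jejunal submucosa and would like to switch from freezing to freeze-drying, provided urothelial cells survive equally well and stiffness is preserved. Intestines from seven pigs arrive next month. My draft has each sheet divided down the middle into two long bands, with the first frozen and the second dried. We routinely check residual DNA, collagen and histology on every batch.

The most important change is to test both storage methods within each of the tissue's two regions. A smooth region lies beside a wrinkled one, and your long bands could separate them. Your batch checks can match across both, while endothelial viability at a week can be around 40 percentage points higher on smooth tissue. That is enough to reverse a detergent ranking, and something similar could distort your storage comparison. The evidence is limited and may not extend to urothelial cells, so this plan includes its own check.

1. Remove the serosa and photograph each sheet. Label the regions by their appearance, without inferring them from the mesenteric border.
2. Cut along the boundary. Record thickness and native DNA to support your labels, expecting wrinkled tissue to be thicker.
3. Decellularize everything identically. Randomly assign pieces from each region of each pig to freezing or drying, so that every animal supplies all four combinations.
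4. Thaw or rehydrate the pieces, seed them equally and follow them for at least seven days. Good initial attachment does not guarantee later survival.
5. For every pig, calculate dried minus frozen viability in smooth tissue and then in wrinkled tissue. Report each mean with a confidence interval, using the seven pigs as replicates. Pool the regions only if their differences agree.
6. Measure stiffness along and across the gut axis, keeping regions and directions separate.
7. Compare smooth with wrinkled pieces stored the same way. This gives the regional effect for your cells.
8. Check that any storage ranking holds across pigs and agrees with cell spreading.

If any bands have already been processed under your draft, inspect their texture, but do not use them to choose a method. Remember also that these culture results will not establish performance after implantation.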